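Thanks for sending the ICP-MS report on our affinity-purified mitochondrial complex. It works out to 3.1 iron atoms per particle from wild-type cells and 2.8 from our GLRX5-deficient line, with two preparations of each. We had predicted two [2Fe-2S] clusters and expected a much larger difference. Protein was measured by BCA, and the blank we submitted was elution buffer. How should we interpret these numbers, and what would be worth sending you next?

These numbers show iron in both preparations, but they don't establish a difference between the lines or confirm two clusters. Two [2Fe-2S] clusters would give four irons per particle, so 3.1 could reflect partial occupancy, an error in particle concentration or contaminating iron. A 10% difference with two preparations each is within ordinary variation.

I'd suspect the blank and the protein measurement first. Elution buffer misses iron that comes from the resin, handling and copurifying proteins such as ferritin, and a shared background would mask a real decrease. GLRX5 deficiency can also load mitochondria with iron, which may copurify with a large complex and hide cluster loss. Such carryover varies between labs and may not affect your purification, so check it with the samples below. BCA depends on the protein standard, suffers interference from reductants, and counts contaminants and incomplete complexes as intact particles. It could easily account for the gap between three and four.

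There is also a plausible biological explanation. If the complex needs its clusters to assemble or survive, you may purify only the iron-containing survivors from the deficient cells. The defect would then appear as lower yield with similar iron per particle, so compare recovery per milligram of starting mitochondria. Alternatively, the deficiency may be too mild, which you can check with GLRX5 and lipoylated protein blots and aconitase activity. Do these checks first, along with a stained gel and a ferritin blot of the eluates.

Next, send at least three independent preparations per line, starting lysates and matched mock purifications from untagged cells of both genotypes, and the final buffer. Add a size exclusion step if yield allows, use metal-free tubes, and avoid EDTA. Aim for iron at least ten times the procedural blank, and confirm the required volume before preparing them. Amino acid analysis on the same samples would give a firmer protein concentration, as would sulfur measured alongside iron, provided the buffer is free of HEPES, DTT and other sulfur sources.

If the deficient lysates and mocks carry more iron, subtraction may not correct it, so test specificity by depleting the cluster-ligating subunits in wild-type cells instead. If the ratio stays near three, use UV-visible spectroscopy and an acid-labile sulfide assay, or EPR if you have enough material, because ICP-MS cannot tell cluster iron from other bound iron.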